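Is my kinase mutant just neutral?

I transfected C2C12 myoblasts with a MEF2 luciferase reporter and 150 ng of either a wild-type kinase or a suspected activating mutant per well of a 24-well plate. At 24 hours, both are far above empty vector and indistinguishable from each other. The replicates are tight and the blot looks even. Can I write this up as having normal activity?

Not yet. Both kinases may have maxed out the response, which can mask a difference of around threefold however tight your replicates are. Repeat with 100 ng each of kinase and reporter plasmid, and collect at roughly 9 hours. Alternatively, keep 24 hours and halve the kinase plasmid stepwise to about 6 ng, replacing it with empty vector. Compare fold inductions over same-time controls separately for each condition. The best timing is uncertain and varies between systems, so trust the ratio where both kinases beat background and still gain signal with time or dose.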